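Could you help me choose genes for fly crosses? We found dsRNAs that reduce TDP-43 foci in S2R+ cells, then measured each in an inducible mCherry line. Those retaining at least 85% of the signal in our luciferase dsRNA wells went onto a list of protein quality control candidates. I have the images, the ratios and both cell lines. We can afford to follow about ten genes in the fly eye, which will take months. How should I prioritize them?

Before ordering flies, find out whether the luciferase dsRNA leaves mCherry unchanged, because your whole list depends on it. A foreign sequence can silence a host gene through a short match and lower expression. If your control retained only 80% of normal signal, your cutoff would really be 0.85 × 0.80 = 68%. Picking the strongest suppressors could then favor knockdowns that just make less TDP-43. Evidence for this problem is thin and its typical size is unknown, so measure it in your cells.

1. Search both strands of the luciferase fragment for 19-nucleotide matches to fly transcripts. Choose a second, unrelated control with none.

2. Run the decisive comparison: both controls at equal doses beside untreated cells, all induced alike, in independent experiments. Any dsRNA-free wells in your old images give an early indication.

3. Calculate c, each control's signal divided by the untreated signal, with a confidence interval. Use per-cell intensity alongside percent positive, since dimmed cells can still count as positive.

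4. If all three conditions agree well within 15%, keep your list. If both dsRNAs are equally low, suspect a general response to dsRNA and keep a dose-matched baseline. If luciferase alone is low, replace it.

5. In that last case, multiply your stored ratios by c for a provisional list. Retest the survivors against the validated control for both mCherry and foci, since an off-target could distort both readouts.

6. Titrate the inducer to learn how much expression loss alone reduces foci, and set your tolerance below that amount.

7. Confirm each gene with a non-overlapping dsRNA, and check that its call holds against either of two clean controls.

Finally, group the qualifying genes by remaining expression change. Fill your ten places from the least changed group first, favoring strong suppression within each group.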